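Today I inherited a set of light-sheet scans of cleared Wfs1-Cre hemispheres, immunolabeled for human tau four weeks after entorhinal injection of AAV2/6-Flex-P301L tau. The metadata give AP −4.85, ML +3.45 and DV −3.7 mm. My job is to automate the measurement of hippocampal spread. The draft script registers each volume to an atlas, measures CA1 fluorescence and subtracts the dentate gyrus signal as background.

The DV of −3.7 mm is what catches my eye. At these AP and ML coordinates, Wfs1-Cre gives CA1-selective spread at −3.3, but the deeper site should label the dentate, with less in CA1. The script would subtract real tau. I will take background from tau-negative neurons and measure both subfields as destinations. With the hippocampus masked, I will also locate each injection's center and ventral edge, then group the scans by placement. Dentate signal alone will not mean that Cre failed. The depth effect is not firmly established, so I will request reporter tracing at both sites.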